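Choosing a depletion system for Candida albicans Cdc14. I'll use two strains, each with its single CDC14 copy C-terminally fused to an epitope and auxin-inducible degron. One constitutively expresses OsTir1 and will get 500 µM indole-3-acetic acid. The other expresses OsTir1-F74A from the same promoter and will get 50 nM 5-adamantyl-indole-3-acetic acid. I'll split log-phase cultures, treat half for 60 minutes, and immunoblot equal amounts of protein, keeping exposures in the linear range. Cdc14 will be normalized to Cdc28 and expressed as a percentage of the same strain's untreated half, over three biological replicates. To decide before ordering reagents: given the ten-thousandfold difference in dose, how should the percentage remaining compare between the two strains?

I need to compare each dose with what its own receptor requires. Wild-type OsTir1 typically needs tens to hundreds of micromolar external indole-3-acetic acid in yeast cultures, so 500 µM should be near the plateau. F74A opens a cavity that the adamantyl group fills, lowering the effective dose by roughly three to four orders of magnitude. That makes 50 nM roughly equivalent to 50–500 µM of the natural auxin, also at or near the plateau.

Could such a small dose run out? At 50 nM, I have about 3 × 10^13 molecules per millilitre. With roughly 10^7 cells, that is three million per cell, against perhaps thousands to tens of thousands of receptors, and the ligand isn't consumed when Cdc14 is degraded. Uptake could be somewhat slower, but with a typical degradation half-life of roughly 5–15 minutes, an hour allows four to twelve halvings. Modest rate differences will mostly have disappeared into the blot's background.

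I also wonder about degradation without auxin, to which wild-type OsTir1 is more prone. It could lower that strain's starting Cdc14, but each strain is compared with its own untreated half. Even if the baseline were halved and both strains ended at the same absolute level, I would see something like 6% against 3%. It would take severe basal loss to make the responses look substantially different, and nothing here suggests that. Running the untreated samples side by side will show any such loss.

I expect similarly low percentages in both strains, roughly 10% or less remaining at 60 minutes, with no gap reflecting the ten-thousandfold dose difference. Either system should work. If ordering only one, I would choose F74A with 5-adamantyl-indole-3-acetic acid, because it should give comparable depletion with much less compound and less chance of auxin side effects.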